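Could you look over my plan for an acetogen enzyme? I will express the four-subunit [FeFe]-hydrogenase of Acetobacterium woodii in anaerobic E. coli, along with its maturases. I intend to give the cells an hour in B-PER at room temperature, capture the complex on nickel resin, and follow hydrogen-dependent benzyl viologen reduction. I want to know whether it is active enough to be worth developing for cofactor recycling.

Test the extraction before you judge the enzyme. A related complex, Caldanaerobacter HydABCD, still purifies after B-PER lysis but is nearly inactive, and protected sonication gives upwards of forty times the dye activity. Yours might be just as sensitive.

Divide one pellet. Treat half with B-PER as planned. Sonicate the rest in 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 25 mM imidazole, 1 mM DTT and 2 mM FMN, with lysozyme and DNase I, at 20% amplitude, 5 seconds on and 5 off, for 40 minutes overall. For both halves, saturate buffers with nitrogen and flush the material with argon. Compare benzyl viologen reduction per milligram in the cleared extracts under hydrogen, against nitrogen-saturated controls. You are choosing between complete procedures, so the choice holds whether or not the detergent itself does the harm.

Also try buffer with and without fresh dithionite, once you know your resin tolerates it, as it seems to slow activity loss in some hydrogenases.

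If the B-PER half is clearly weaker, adopt sonication with its buffer. Otherwise keep B-PER and assay again after the column.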